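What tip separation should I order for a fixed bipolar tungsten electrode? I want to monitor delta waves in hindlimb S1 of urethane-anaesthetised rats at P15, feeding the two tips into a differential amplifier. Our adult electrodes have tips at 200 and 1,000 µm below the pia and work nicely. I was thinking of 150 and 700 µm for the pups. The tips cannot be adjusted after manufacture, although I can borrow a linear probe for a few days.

Plan for a longer separation, with tips near 200 and 1,500–1,600 µm, and verify those depths with the borrowed probe before ordering.

At P14–16, delta reverses gradually around 750–900 µm and is most negative in layer VI. Layer thickness is already close to adult, but the middle-layer sinks that lift the adult reversal to about 400 µm are immature. Both your proposed tips would probably sit on the positive side, so subtraction would discard shared signal. Even your adult design leaves the lower tip where waves may be nearly flat.

Record several P15 pups with the probe spanning the cortex, using a neck reference because a nearby one distorts the profile. Align to the pia and calculate mean squared voltage at 0.5–3 Hz for each depth. Find the trough, check that simultaneous waves have opposite signs across it, and take the median depth and spread. Put your tips well outside that range on either side.

My suggested depths are anatomical estimates, and the evidence comes from few animals. Expect much weaker signals than in adults even with good placement.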